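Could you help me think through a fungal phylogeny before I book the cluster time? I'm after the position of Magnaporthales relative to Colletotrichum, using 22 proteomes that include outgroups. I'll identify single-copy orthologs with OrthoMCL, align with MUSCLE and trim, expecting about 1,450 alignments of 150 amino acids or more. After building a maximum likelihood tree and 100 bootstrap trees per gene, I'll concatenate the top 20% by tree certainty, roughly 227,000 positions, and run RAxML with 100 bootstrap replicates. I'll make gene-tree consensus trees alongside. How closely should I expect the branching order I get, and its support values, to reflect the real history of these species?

Let's picture what each gene has been through. It has passed down the species lineages, collecting substitutions, and occasionally sorted differently during closely spaced splits. Short or very conserved genes record little of that history, so their trees are mostly noisy.

Does keeping the top fifth distort the record? Tree certainty rewards agreement among a gene's own bootstrap trees, without reference to our preferred topology. We keep about 290 genes averaging roughly 780 positions, so we are largely choosing long, informative proteins. To change the answer, the filter would have to favor many genes sharing the same misleading signal, such as compositional bias or long-branch attraction. That could tip a very short internal branch, but is unlikely to overturn the substantial separation between these orders. Scattered transfers or hidden paralogs should likewise be outvoted.

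Then we have the support values. With 227,000 positions, even a slight consistent preference gives a bootstrap of 100%, and that would happen without filtering too. It measures stability under resampling of sites, so it does not mean that every gene agrees. Our consensus trees supply that information, especially if we include all 1,450 genes.

We can book the time and expect a branching order that closely reflects species history, with most nodes at or near 100%. Magnaporthales should fall within Sordariomycetidae, near Ophiostomatales and Diaporthales if sampled, and Colletotrichum separately within Hypocreomycetidae. Gene-tree support will be lower, and we should reserve caution for any short branch where a rival arrangement is nearly as frequent.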